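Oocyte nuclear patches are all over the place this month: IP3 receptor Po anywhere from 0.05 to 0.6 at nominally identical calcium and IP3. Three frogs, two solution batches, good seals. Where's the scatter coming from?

I'd suspect free calcium first, since small errors in chelator purity or pH can move Po a long way on the steep part of the activation curve. Measure both batches with a calcium electrode, check pH, and thaw fresh IP3.

Meanwhile, sort your existing Po values by batch and frog. A batch split implicates solutions, while a frog split suggests oocyte variation. Scatter within both points to inactivation, miscounted channels or the receptor's normal modal gating, so analyse a fixed window after sealing and exclude the terminal silence.

Then patch one frog's nuclei with both batches, adding a reference condition of 10 µM IP3 and about 1 µM calcium. If only the reference is tight, your usual condition probably sits on a steep slope and needs more patches.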